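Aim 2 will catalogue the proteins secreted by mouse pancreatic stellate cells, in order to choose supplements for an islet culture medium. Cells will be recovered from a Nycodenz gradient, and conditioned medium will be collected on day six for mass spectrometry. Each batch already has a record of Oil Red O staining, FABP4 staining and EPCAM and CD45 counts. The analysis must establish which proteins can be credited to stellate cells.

Attribution will require a direct mesothelial count, since batches passing these checks may be about one-third mesothelium. That figure is provisional, so every batch will be tested on day six. We will score GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells, and compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR. Mixed batches will be sorted for retinoid-positive, F4/80-negative, SCA1-positive cells and retested before conditioning fresh medium. Our unvalidated working standard is at least 90% SCA1-positive and under 5% GPM6A-positive cells.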